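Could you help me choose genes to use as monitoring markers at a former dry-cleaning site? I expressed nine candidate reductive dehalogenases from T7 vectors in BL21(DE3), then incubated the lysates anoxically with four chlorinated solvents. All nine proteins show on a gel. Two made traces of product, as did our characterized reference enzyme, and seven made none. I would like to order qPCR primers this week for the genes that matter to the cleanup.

The usual move is to keep the positives and discard the rest, but your reference barely worked, so the negatives are inconclusive. These enzymes need cobalamin and two iron-sulfur clusters, and T7 expression in BL21(DE3) can deliver visible protein with little activity. Your panel could omit important genes.

1. Move the reference gene under trc in DH5α. This is the change likely to help most.
2. Add the B12 uptake genes btuCEDFB on high-copy pRSFDuet. Despite its T7 promoters, it can about double activity in this host, possibly through background transcription.
3. Grow aerobically in rich broth, supplying 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, cool, flush with nitrogen, and add iron, cysteine and 1 mM IPTG. Leave overnight at 15 °C and exclude oxygen thereafter.
4. Support for these choices is narrow, so check both hosts with identical plasmids and include an empty helper. Score product per cell mass using methyl viologen and titanium(III) citrate.
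5. Rescreen all nine in the winner before choosing primers.

Loading varies widely between enzymes, so measure cobalt per purified enzyme before dismissing a persistent negative.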